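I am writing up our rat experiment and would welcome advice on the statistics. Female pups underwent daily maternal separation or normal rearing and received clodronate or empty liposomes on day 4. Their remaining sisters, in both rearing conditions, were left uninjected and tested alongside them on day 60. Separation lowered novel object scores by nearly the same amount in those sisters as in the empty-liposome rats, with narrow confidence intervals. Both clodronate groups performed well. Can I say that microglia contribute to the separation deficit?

Yes, provided the usual interaction test supports it. I would hesitate if the deficit had been seen only in liposome recipients, because empty liposomes or the injection might then have combined with separation to produce it. Your uninjected sisters show the same loss at the same age, so separation needs no such help.

Go ahead and estimate the separated-minus-normal difference under each liposome treatment. Report the clodronate difference minus the empty-liposome difference with its confidence interval, treating litter as a random effect. Confirm that microglia were depleted, and state your conclusion for females at this testing age.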